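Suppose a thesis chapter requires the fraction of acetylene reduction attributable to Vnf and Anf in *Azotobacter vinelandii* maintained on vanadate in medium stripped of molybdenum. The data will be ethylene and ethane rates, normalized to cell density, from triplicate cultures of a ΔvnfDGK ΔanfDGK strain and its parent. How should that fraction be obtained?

The usual calculation is (parent − mutant)/parent, and its flaw is the assumption that NifDK contributes equally in both strains.

Each vial reports the sum of all sources of gas. Write the parent's rate as P = B + A + Np and the mutant's as M = B + Nm, where B is background, A is alternative nitrogenase activity, and Np and Nm are the contributions of the remaining nitrogenase, NifDK. Then P − M = A + Np − Nm, which equals A only if Np = Nm.

That cannot be assumed, because the starved mutant accumulates abundant NifDK and the parent has little. M comes out close to P for both gases, so the formula gives about zero even if A is large. Ethane cannot separate the terms, being roughly 0.6% of ethylene in both strains. NifDK might be taking up the vanadium cofactor, but the argument does not depend on that possibility.

A true blank requires M = B while P exceeds B. Test this as follows.

1. Verify the deletions by PCR, and immunoblot derepressed cells for NifDK, VnfK and VnfG.
2. Incubate nitrogen-free medium containing 1 µM vanadate and no molybdate with Mo-starved wild-type cells for an hour. For ammonium medium, then add 28 mM ammonium acetate and incubate another hour. Centrifuge and filter into polypropylene.
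3. Passage strains at least three times in depleted ammonium medium. Wash, derepress in depleted nitrogen-free medium for 8 hours at 30°C from OD600 0.3, and check cellular Mo by ICP-MS.
4. Include parallel cultures with 1 µM Mo, a ΔnifDK culture, and cell-free vials to give B.
5. Shake 5 mL with 1.5 mL acetylene in a sealed 26 mL vial for 30 minutes at 30°C.
6. Run 500 µL of headspace on Porapak N (50–80 mesh) at 60°C, confirming that the expected ethane would be detectable.

If depleted M equals B and the parent is active, the mutant is a valid negative control there. If M exceeds B, report P − B and M − B separately and do not calculate the fraction.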